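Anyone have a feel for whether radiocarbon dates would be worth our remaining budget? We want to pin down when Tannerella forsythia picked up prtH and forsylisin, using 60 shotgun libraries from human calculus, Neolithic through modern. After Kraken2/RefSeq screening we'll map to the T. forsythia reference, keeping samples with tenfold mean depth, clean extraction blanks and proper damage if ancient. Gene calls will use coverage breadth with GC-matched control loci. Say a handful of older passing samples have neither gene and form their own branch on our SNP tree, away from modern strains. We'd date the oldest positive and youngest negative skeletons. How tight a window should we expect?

Older samples lacking both genes and sitting on their own branch are what I would expect from an ancestral T. forsythia population. They are also what I would expect from a different Tannerella species mapped onto the T. forsythia reference. The mouth holds related species, and ancient calculus may contain ones poorly represented in RefSeq. Kraken2 can assign their reads to the nearest available relative, and conserved regions can then supply tenfold mean depth. Genes the relative never carried would look absent, while its divergence would produce the separate branch. Those two observations would then have one cause and offer no independent support for acquisition.

Clean blanks and proper damage argue against contamination, but an ancient relative would pass both. GC-matched loci and adequate depth make random dropout unlikely, yet conserved control loci would recruit the relative's reads too. None of these establishes species identity.

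What about the opposite finding, with the genes present in very old samples? Homologues from other oral bacteria could attract some reads, but requiring broad coverage makes that less worrying. A convincing positive shows that the gene was present by that person's lifetime.

The negatives are weaker even if correctly identified. Strains with and without the genes can coexist for millennia, and a separate branch may have lost them or simply been replaced. The youngest negative could easily postdate the oldest positive. Radiocarbon might place each skeleton within a century or two, but that precision would not transfer to the acquisition, so I would expect a minimum age and possibly no defensible older bound.

I would hold the money and first remap the existing negative libraries competitively against T. forsythia and other available Tannerella genomes, including metagenome assemblies, comparing genome-wide breadth and damage-filtered identity with your ancient positives. If they show patchy coverage and identity around 95% or lower, exclude them as probable relatives and date only the oldest positive. If they match as evenly and nearly as closely as the positives, date both, and report when each type was present, without claiming an acquisition window.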